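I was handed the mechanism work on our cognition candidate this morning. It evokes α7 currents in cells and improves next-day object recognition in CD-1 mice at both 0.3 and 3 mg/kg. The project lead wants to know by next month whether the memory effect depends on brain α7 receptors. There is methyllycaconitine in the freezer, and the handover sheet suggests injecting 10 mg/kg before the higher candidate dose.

What would I learn if the effect survived? I would learn very little. That methyllycaconitine dose might occupy only 15 to 20% of brain α7 receptors. With fractional occupancy f, the agonist requirement rises by 1/(1 − f), so I would be imposing a shift of about 1.2-fold on a dose already ten times higher than needed.

I need a blocker picked for its brain occupancy. NS-6740 at 10 mg/kg subcutaneously should approach 98%, giving about a 50-fold shift. Still, the methyllycaconitine estimate is thinly supported and other groups' results vary. I will measure both by forebrain radioligand binding, in about four mice per dose on my behavioral schedule.

After checking NS-6740 against our candidate's α7 currents and other targets, I will inject it 40 minutes before training and give 0.3 mg/kg candidate 10 minutes later. It must leave memory and exploration alone by itself, and it must stop an established α7 agonist. If our effect still persists, I will have evidence against channel activation, and knockouts can address other α7 signaling.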